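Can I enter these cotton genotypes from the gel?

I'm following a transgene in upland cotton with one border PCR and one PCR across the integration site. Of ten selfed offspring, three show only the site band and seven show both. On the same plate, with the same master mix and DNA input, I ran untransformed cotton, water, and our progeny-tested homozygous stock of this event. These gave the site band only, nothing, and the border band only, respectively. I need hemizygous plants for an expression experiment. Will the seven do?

Yes, score all seven as hemizygous and use them.

In an allotetraploid such as cotton, the thing to ask is whether the site primers amplify the other subgenome when both copies of their real target carry the insert. If they do, homozygotes show two bands, and you have to sequence the site product from each doubtful plant. Untransformed DNA cannot answer that question, because its intact target outcompetes the homeolog.

Your homozygous stock does answer it. That DNA contains the homeolog and no intact target, yet it gave no site band under identical conditions. Its border band also shows that the DNA was amplifiable. The site band in your seven plants therefore represents an intact allele, and you need no extra sequencing or new primers.

Seeing no homozygote among seven carriers has probability (2/3)^7, or about 6%. That is a little unlucky, but it does not outweigh a direct control. Keep including the stock on each plate, especially if you change the polymerase or annealing temperature.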